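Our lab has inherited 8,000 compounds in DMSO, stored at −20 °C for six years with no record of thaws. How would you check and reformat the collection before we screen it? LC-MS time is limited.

I'd check a sample, reformat once, and save most of the LC-MS time for hits. Much of the collection is probably usable, with water uptake, precipitation and degradation the main concerns.

1. Reconcile the plate maps and structures, flagging reactive or hydrolysis-prone compounds.
2. Thaw the plates sealed, bring them to room temperature, mix and spin. Look for low volumes and precipitate, and try brief sonication on cloudy wells.
3. Run LC-MS on about 100 randomly chosen compounds across the plates, plus 20 to 30 suspect ones scored separately. Correct mass and at least 80 to 85% UV purity is a reasonable pass, though it won't establish concentration.
4. If roughly 80% or more of the random set passes, screen everything. Otherwise, see whether failures cluster by plate or chemotype and drop those groups. Widespread failure may make replacement cheaper.
5. During the same thaw, transfer into barcoded 384-well polypropylene plates. Leaving four columns for controls gives 25 plates per copy. Make a master and several 5 to 10 µL working copies as volume allows, foil-seal and freeze, logging thaws from now on.

If you have acoustic dispensing, use compatible source plates and make single-use assay plates. Screen at around 10 µM nominal, check retested hits by LC-MS, and confirm the best from fresh solid.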